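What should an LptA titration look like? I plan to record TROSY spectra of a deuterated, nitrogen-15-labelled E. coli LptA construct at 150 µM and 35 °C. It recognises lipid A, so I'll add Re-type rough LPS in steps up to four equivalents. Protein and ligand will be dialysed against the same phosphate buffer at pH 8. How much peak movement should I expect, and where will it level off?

Best answer: Spurious shifts from a pH mismatch are the usual fear, but your shared dialysis takes care of that.

The weaker assumption is that whatever you add is available to bind. Peaks move according to the fraction of protein occupied, which depends on the ligand it can actually reach. A substance that disperses badly can be in excess on paper while leaving most sites empty.

Rough LPS is such a substance. With E. coli transport proteins it can give no detectable binding, even in detergent, so you may see no movement and wrongly decide that your construct is inactive.

Start with purified smooth LPS. Its long O-antigen helps disperse the lipid A in water without having to touch LptA. Add about 0.1 mg/mL in matched, detergent-free buffer, and divide each peak's intensity by its LPS-free value before going further. Some other proteins lose signals across whole domains at 0.2–0.5 mg/mL, probably by binding slowly tumbling micelles. If intensities hold, continue to about 0.8 mg/mL.

Expect small shifts, with a significance cutoff perhaps as low as 0.02 ppm, although that experience rests on one laboratory-purified serotype. Don't expect them to level off, and don't fit a Kd.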